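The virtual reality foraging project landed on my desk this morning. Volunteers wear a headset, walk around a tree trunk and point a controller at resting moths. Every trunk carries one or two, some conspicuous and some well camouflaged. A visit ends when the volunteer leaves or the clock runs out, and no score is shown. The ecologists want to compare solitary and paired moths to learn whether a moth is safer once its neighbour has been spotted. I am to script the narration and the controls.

The narrator must leave room for a bare trunk: "Trees can have two moths, one or none." Leaving has to work without a catch, and I will include a few bare trunks. If I promised a moth per tree, volunteers who get no feedback would circle until they caught one, then leave as readily as ever. Solitary moths would be caught more often, but complete pairs would hardly change. Measured against that raised baseline, the protection from having a neighbour would look larger simply because of my script.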